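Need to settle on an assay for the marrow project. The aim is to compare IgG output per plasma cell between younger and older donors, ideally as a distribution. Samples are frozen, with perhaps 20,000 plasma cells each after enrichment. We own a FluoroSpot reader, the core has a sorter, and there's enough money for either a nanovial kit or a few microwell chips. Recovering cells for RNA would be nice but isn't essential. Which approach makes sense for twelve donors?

I'd use FluoroSpot. It needs few cells, you own the reader, and integrated spot intensity gives a distribution of relative IgG output. Nanovial loading losses could hurt with only 20,000 cells, so choose those only if RNA becomes essential. A few chips would stretch poorly across twelve donors.

Rest thawed cells for an hour or two, wash well, and plate about 100, 300 and 1,000 viable plasma cells per well in triplicate. Pilot 2, 4 and 16 hours on spare marrow, choosing the shortest incubation that gives clear, unsaturated spots.

Balance ages across plates, fix the reader settings and include a common reference sample. Compare donor medians and spreads, since your sample size is twelve however many spots you count. Freeze leftover cells in lysis buffer for bulk RNA.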